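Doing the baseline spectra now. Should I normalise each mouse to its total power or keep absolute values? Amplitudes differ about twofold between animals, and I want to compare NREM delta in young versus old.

I'd use absolute power as the main age comparison and show normalised spectra alongside it. Delta makes up so much of NREM power that dividing by the total can hide a real difference, or create one when other frequencies change.

The catch is that a twofold amplitude spread means about fourfold in power, so you'll lose sensitivity. Check gain, electrode placement and time since surgery, then plot each animal by age and surgical batch. If amplitude tracks batch or hardware, correct any known gain differences and otherwise rely on the normalised result, describing it as relative delta.

Use artefact-free NREM from the same derivation and zeitgeber hours, excluding transitions. Welch spectra with four-second Hann windows and a delta band of 0.5 to 4 Hz are a sensible default, provided your high-pass filter allows it. Log-transform the power and treat each mouse as one observation.

For normalisation, divide by one reference per mouse, such as mean 0.5 to 30 Hz power over the baseline day, weighting the states identically across animals so that sleep amounts don't bias it. An age effect in both analyses is more convincing, while a uniform shift across all frequencies and states could reflect the skull or electrodes.

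If your real interest is sleep pressure, express the delta time course relative to each mouse's NREM delta at ZT8 to 12. That compares dynamics well, though it removes differences in overall level.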